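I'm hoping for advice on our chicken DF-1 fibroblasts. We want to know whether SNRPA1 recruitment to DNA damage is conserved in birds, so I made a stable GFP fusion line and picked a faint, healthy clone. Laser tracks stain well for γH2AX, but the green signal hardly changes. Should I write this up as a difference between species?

Only available molecules can gather at a track, and in a faint clone most SNRPA1 may be occupied with splicing. Before invoking species, repeat the irradiation after an hour of 50 μM DRB and, separately, 100 nM spliceostatin A, alongside vehicle. Blocking transcription or splicing can release the protein. Also try two to four times higher expression, always filming immediately.

If all three reveal stripes, supply was plausibly limiting, although normal accumulation remains unproven. This is only a hypothesis in chicken cells, so check that the drugs accelerate photobleaching recovery in undamaged nuclei.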